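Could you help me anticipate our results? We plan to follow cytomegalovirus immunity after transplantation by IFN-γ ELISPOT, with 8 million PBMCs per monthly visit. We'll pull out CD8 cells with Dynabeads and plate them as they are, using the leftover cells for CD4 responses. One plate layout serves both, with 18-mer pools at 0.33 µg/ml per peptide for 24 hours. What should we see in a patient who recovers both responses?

You are asking a single concentration to serve two kinds of responder. When their dose-response curves differ, a setting that suits one can leave the other silent, and that silence is easily mistaken for biology.

Which subset suffers has to be learned by measurement. With 18-mers, CD8 responses decline below about 3 µg/ml and can disappear at your dose, although a short peptide may remain active there. The reason hasn't been established. So expect CD4 spots alongside few or no CD8 spots, and a patient who wrongly appears not to have regained CD8 immunity.

You might then blame the beads, but keep your separation. Given enough peptide, CD8 cells still on their beads yield about as many spots as CD4-depleted PBMCs, probably because they present it to one another. That gets you both assays from half the blood that two depletions would take.

Raise the CD8 wells to 3.3 µg/ml per peptide. Leave the CD4 cells unbound and at 0.33 µg/ml, since limited evidence suggests that capturing them or giving them the higher dose each costs about two-thirds of their spots. Before the first visit, titrate both fractions in a few known responders with matched DMSO.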